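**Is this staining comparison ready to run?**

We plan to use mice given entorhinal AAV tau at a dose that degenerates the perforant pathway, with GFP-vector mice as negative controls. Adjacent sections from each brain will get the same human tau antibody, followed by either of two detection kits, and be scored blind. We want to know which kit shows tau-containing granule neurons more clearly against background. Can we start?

**Best answer**

Variation between injections would be most people's concern, but both kits see adjacent sections from every animal.

What catches my eye is a treatment that destroys the tissue delivering it, since leakage from injured cells can masquerade as specific transport. In this model, dying terminals probably release vector that makes granule neurons produce tau. A clean GFP-only group can't exclude that, because its axons survive.

That may well happen in your mice. To mislead you, though, it needs a conclusion about where the tau came from, and you are only ranking kits. Whatever mixture of imported and locally made tau those cells hold, both kits face the same mixture. Go ahead as planned: alternate sections between kits, use the GFP brains to judge background, and choose the kit with better contrast.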